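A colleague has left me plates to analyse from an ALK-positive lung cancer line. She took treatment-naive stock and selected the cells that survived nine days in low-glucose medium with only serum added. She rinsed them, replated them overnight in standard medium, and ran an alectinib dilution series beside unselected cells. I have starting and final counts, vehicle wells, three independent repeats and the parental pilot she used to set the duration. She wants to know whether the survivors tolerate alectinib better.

Rinsed survivors need extra care when they were selected with a kinase inhibitor. The target can stay suppressed after the medium is changed, so the vehicle wells are already partly treated and the curve looks too flat. These cells were selected by glucose shortage, though, and first met alectinib on the assay plate. Their vehicle wells have never contained an inhibitor. I can use them as ordinary controls and analyse the plates in the usual way.

1. I'll check the plate maps and images for uneven seeding, edge effects and overgrown controls, applying the same exclusion rules to both populations.
2. I'll confirm from the pilot that the assay ran long enough for unselected cells to respond clearly.
3. I'll divide each final count by the mean vehicle count for the same population on the same plate.
4. I'll also compare final counts with starting counts, to distinguish slower growth from net cell loss. If the populations divide at different speeds, I'll calculate GR = 2^[log2(treated/start)/log2(vehicle/start)] − 1, provided the controls grew appreciably.
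5. I'll fit a dose-response curve for each population in each repeat and extract the IC50 and the effect at the top dose. If inhibition doesn't reach half, I'll use IC30 for both populations where it is reached, and avoid extrapolating.
6. I'll take the difference in log IC50, or log IC30, within each repeat and report the average as a fold change with a confidence interval. The three repeats are my independent observations.

If the survivors consistently need more alectinib, and slower division doesn't account for it, I'll tell her that they are more tolerant under these conditions. If the curves overlap, I'll report that we detected no difference and give the interval.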